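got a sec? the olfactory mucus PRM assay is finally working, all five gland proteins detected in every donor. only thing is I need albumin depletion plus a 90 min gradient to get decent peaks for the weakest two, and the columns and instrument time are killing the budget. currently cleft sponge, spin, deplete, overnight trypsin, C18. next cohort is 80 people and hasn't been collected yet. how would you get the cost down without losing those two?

Since the cohort isn't collected yet, I'd first try a small head-down lavage. It's dilute, but can be much richer in gland protein per µg digested, which may let you drop depletion. Saline can pool deep in the cleft, whereas a sponge probably collects mostly respiratory mucus and can worsen plasma leakage. Have the volunteer kneel with their forehead on the floor, instill 1 mL of 37 °C saline into one nostril, wait one minute, and catch the fluid as they stand. Snap freeze, store at −80 °C, and concentrate before digestion if needed. An upright or large rinse may not do the same.

The gain is uncertain for your two, so compare lavage and sponge in five or six volunteers, using opposite sides and alternating which gets the lavage. Measure albumin, haemoglobin and your two weak proteins per µg of total protein. If you need undiluted mucus or people can't hold the position, keep the sponge or try a thin synthetic strip in the cleft for about two minutes, checking that it releases those two well.

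Alongside that, shorten the run using leftover digest. Five proteins shouldn't need 90 minutes. Keep the best two or three peptides per protein, schedule them in windows of 2 to 3 minutes, and try a 30 minute gradient that is shallowest where the weak ones elute. On an Orbitrap, give those peptides longer fills, around 120 to 250 ms, and an isolation window of about 1 m/z, while keeping eight to ten points across each peak. Heavy labelled peptides are worth buying, as they confirm small peaks and correct for suppression.

Then run the pilot samples with and without depletion, at 30 and 45 minutes. Depletion can remove targets too, so skipping it may cost less signal than you expect. Take the cheapest combination that keeps both proteins about threefold above the quantification limit in your lowest donors, with full-preparation CVs under 20%. Going to 30 minutes saves 80 hours across the cohort. Keep the overnight trypsin and C18, which cost comparatively little.

If the weak two still need help, try a high-pH reversed-phase step elution on tips and inject only the fraction containing them, running the other three from a short unfractionated injection. A validated ELISA for those two is another good option if one exists. Custom peptide antibody enrichment rarely pays for just 80 people. Settle the method before recruiting, and freeze a spare undepleted aliquot from everyone.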